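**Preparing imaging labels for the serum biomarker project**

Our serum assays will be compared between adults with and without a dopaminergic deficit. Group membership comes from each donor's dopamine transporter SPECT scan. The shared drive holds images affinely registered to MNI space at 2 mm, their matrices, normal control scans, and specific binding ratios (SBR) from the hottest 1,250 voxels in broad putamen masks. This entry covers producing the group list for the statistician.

1. Calculate DET = |det(A[:3,:3])| from each native-to-template matrix A. Strip out voxel scaling and invert any matrix stored backward, because DET must describe physical enlargement. Expect roughly 0.9 to 2.0, with small heads highest.
2. **Replace 1,250 with N = round(1250 × DET^0.6).** This is the essential step. Native striatal volume follows head volume to a power of only about 0.4, leaving registered volume proportional to DET^0.6. An unchanging count reads just the peak of an enlarged putamen, so affected donors with small heads can land in the unaffected group and blur the serum comparison.
3. Confirm that both masks comfortably exceed the largest N, so their borders do not dictate the selection.
4. Compute SBR = (mean of the N hottest voxels / reference uptake) − 1. Keep the lower side, since loss is often asymmetric.
5. Rebuild the cutoff from reprocessed controls, because normal values drop by about a tenth.
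6. Check that control SBR now depends less on DET, since the correction is only partial. Then assign and export the labels.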